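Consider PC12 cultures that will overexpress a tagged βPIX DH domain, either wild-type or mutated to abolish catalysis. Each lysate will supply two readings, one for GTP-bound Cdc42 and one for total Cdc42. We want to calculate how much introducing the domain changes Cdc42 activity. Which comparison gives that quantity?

Define activity as GTP-bound divided by total Cdc42, and let T be its value with the tag alone. A dead domain can still bind proteins, so its activity is D = T + S, where S is the change it causes without catalysis. At matched expression, the wild-type gives W = T + S + C, where C is whatever the mutation removes.

The obvious subtraction, W − D, returns only C. It equals the whole effect only if S is zero. Yet in PC12 cells the dead βPIX domain raises active Cdc42, making S positive. Laboratories do not all get the same result, so measure S yourself: transfect and harvest all three groups together, and calculate D − T.

The probable source of S is competition for myosin II, which would release endogenous exchange factors from inhibition. To examine association, immunoprecipitate endogenous βPIX with an antibody against a region outside DH, and divide the myosin IIB signal by recovered βPIX. A ratio below the tag's shows reduced association without settling its cause, since active Cdc42 also separates these complexes.

Take W − T as the domain's full effect, and present D − T beside it.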